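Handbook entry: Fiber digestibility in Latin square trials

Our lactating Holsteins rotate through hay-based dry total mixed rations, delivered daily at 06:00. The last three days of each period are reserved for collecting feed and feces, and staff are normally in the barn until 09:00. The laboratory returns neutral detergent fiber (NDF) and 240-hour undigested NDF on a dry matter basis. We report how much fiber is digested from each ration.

Most people would collect during morning chores and trust the balanced design to cancel errors. However, fecal undigested NDF (uNDF240h) tends to bottom out 0–4 hours after feeding and approach its peak around 12 hours. Calculated digestibility follows it, so every ration could read roughly one to three percentage points low.

1. Collect at 14:00, because samples taken 8 hours after feeding better resemble the whole day.
2. If two visits are possible, collect instead at 18:00 and at the next 06:00 delivery. Averaging these lets peak and trough roughly offset each other.
3. Repeat on all three days to smooth daily noise. Repetition alone cannot repair a poorly chosen hour.
4. Pool equal dry weights by cow and period so that each sample counts equally.
5. Calculate digestibility (%) as 100 × [1 − (diet uNDF240h / fecal uNDF240h) × (fecal NDF / diet NDF)].
6. Check several cows against composites covering the clock every 2–3 hours, because these timings rest on little evidence. Move the collection if differences consistently share one sign.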